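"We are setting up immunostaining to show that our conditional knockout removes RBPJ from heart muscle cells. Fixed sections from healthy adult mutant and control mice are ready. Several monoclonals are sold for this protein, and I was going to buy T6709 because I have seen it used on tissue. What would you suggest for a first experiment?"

Buy an antibody that detects total RBPJ, such as Cell Signaling's D10A4. T6709 signal appears to follow Notch activation, which is so low in healthy adult heart that normal tissue can pass for knockout. Begin with D10A4 at 1:300 overnight at 4°C, after pH 9 retrieval for paraffin sections. Look for nuclear staining that disappears from mutant cardiomyocytes but persists in surrounding cells. Results have varied between laboratories, so establish that your own control cardiomyocytes stain before interpreting any blank nucleus as deletion.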